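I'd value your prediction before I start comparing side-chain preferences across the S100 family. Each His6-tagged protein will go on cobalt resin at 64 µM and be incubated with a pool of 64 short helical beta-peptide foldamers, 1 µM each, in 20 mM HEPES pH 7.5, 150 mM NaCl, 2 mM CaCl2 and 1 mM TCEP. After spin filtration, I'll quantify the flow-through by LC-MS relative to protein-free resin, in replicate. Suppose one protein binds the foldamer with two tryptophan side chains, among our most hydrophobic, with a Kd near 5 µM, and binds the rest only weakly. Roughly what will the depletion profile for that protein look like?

The first thing I notice is that your pool totals 64 µM, the same as the protein, so the foldamers could in principle compete for sites and compress the profile. For that to matter, though, the other 63 would have to occupy most of the protein, and weak binders won't.

Let me put rough numbers on it, assuming one accessible site per subunit. Each foldamer's bound fraction is free protein divided by the sum of free protein and its Kd. Without competition, about 63 µM protein stays free, so a Kd of 5 µM gives about 93% bound. If all the others had Kd values of 500 µM, they would together take up about 6 µM, and your hit would still be 92% bound. Even at 100 µM each, they would leave about 44 µM free, giving 90%. So competition hardly moves it, and losing half the sites on immobilisation would only bring it into the low to mid 80s with a weakly binding pool.

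The two tryptophans might make that foldamer stick to the resin or filter, but your protein-free reference sees the same surfaces. Moderate losses will largely divide out, provided enough remains to quantify. Its ionisation efficiency also cancels, since you compare each compound with itself.

I would therefore expect one deep trough in an otherwise shallow profile. The double-tryptophan foldamer should be roughly 90% depleted, leaving about a tenth of its control signal in the flow-through. The rest should mostly stay near control levels, with about 5% depletion at a Kd of 1 mM, 10% at 500 µM and 20–25% at 200 µM. The smallest of those dips will blend into replicate scatter, but the hit should stand out clearly as that protein's preferred side-chain combination.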